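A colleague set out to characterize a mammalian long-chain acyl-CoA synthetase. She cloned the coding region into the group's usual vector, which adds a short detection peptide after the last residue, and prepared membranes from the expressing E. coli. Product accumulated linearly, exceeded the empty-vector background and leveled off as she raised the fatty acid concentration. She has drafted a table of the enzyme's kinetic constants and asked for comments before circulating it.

Rebuild the construct with an N-terminal tag and a native C-terminus before circulating these constants. In human ACSL6, a short peptide on the C-terminus can cost about nine-tenths of the activity per enzyme relative to N-terminal tagging. The extra residues probably hinder the small terminal domain as it closes to form the catalytic site.

Her assay looks sound, but none of her checks could expose such a loss. A slowed enzyme still beats background, runs linearly and saturates. She needs another construct for comparison.

She should place six histidines and a short linker ahead of the full-length protein, with a stop codon directly after its final residue. She should then express this version, her original, an untagged version and empty vector in separate cultures. For each enzyme, she should subtract background, divide by the amount detected with one antibody against the synthetase itself, and refit Vmax and Km.

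The penalty rests on narrow evidence and has not appeared consistently across laboratories, so her own comparison must decide. Wherever tagged and untagged constants disagree, the table should carry the untagged ones.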